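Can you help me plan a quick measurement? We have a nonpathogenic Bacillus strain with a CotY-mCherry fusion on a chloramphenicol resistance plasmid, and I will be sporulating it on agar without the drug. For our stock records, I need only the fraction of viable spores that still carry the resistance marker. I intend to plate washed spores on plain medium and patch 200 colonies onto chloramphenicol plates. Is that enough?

Each well-separated colony on your plain plates grows from a viable spore, and its patch grows on chloramphenicol when it has inherited the marker. The assay therefore samples the population you care about and tests the property you want to record.

Trouble arises when people use that number as the fraction of fluorescent spores. Labeling depends on the mother cell, and plasmid-borne exosporium fusions often leave many spores dark even when nearly all are resistant. Someone who needed labeling proportions would integrate a single chromosomal copy and count under the microscope. Your records ask only about the marker, so dark spores do not affect the answer.

Make sure the suspension is free of vegetative cells and clumps, then plate dilutions without antibiotic. Pick 200 colonies without regard to appearance and patch each onto selective and plain agar, including the plasmid-free parent as a sensitive control. Divide the resistant patches by the n patches that grow on plain agar to get r, with standard error sqrt(r(1 − r)/n).

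Go ahead as planned and record r as marker retention among viable spores.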